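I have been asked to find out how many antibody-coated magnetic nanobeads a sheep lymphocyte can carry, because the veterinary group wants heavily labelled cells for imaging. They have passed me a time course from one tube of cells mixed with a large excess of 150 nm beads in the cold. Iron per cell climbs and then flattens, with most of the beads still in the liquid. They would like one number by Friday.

A curve like this arises when either the cells run out of room or the suspension runs out of beads that bind well. Beads may differ in antibody number and orientation, so a reactive minority could be spent while most remain free. That explanation is unproven, but even a perfect exponential fit might give me only a third to a half of capacity.

What I need, then, is repeated loading with fresh beads. I'll put a million cells in 100 µL of cold PBS with BSA, add 100,000 beads per cell, and incubate for 30 minutes at 4°C, mixing every 10 minutes. Then I'll spin at 300 × g for 10 minutes, discard the liquid and resuspend with new beads.

Parallel tubes will get one to five rounds, two washes and an iron assay against bead standards containing cells. Antigen-negative cells will go alongside, since background accumulates too. I can't assume sheep cells behave like human ones, so I'll include one incubation matched for total dose and time. Friday's number will be the load at which another round adds nothing.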